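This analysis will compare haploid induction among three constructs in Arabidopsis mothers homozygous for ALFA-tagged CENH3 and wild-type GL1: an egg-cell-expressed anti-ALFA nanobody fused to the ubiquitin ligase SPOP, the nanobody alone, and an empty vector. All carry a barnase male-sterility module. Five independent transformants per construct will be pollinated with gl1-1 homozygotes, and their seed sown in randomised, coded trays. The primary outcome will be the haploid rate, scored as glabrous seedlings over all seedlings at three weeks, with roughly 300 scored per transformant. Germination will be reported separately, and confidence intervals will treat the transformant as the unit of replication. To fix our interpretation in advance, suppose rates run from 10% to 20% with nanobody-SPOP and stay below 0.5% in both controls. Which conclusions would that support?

This result would support the conclusion that egg-cell nanobody-SPOP induces paternal haploids at roughly 10–20% of seedlings, and that nanobody binding alone is insufficient, consistent with targeted CENH3 degradation.

Because gl1-1 is recessive, glabrous seedlings must lack maternal GL1 function. Loss of only that allele or its chromosome could mimic haploidy, but would have to be common to alter this reading. Arabidopsis tolerates monosomy poorly, local deletions would have to hit GL1 specifically, and mosaic loss would generally leave hairy sectors. Such cases should contribute little beside viable haploids. The controls bound background scoring below 0.5%, male sterility prevents dilution by selfing, and five independent transformants exclude an insertion-site explanation.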